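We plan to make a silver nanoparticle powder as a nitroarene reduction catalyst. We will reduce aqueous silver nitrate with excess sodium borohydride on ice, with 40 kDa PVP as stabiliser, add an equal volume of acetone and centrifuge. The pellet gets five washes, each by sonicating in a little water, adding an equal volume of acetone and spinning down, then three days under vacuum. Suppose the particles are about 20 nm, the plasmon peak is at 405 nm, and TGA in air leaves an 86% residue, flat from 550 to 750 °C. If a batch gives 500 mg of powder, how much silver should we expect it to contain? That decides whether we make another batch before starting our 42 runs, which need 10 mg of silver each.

An 86% residue from 500 mg is 430 mg, and the runs need 420 mg. That leaves only 10 mg spare, and it counts everything that survives heating as silver. This works for a metal carrying only a combustible coating, so I need to consider what else could reach the pellet.

Unburnt PVP seems unlikely, given the flat trace in air from 550 to 750 °C. Silver oxide decomposes below that range, and silver should not evaporate appreciably. The size and plasmon peak fit well-formed nanoparticles, but say nothing about colourless material mixed with them.

The excess borohydride, however, becomes sodium borate, potentially in an amount comparable to the silver or greater. Borates dissolve in water but much less readily once acetone is added, so they could come down with the particles. Five washes sounds thorough, and should remove the more soluble nitrate and free PVP. Yet each uses little water and restores the precipitating mixture before spinning. Borate could therefore dissolve and reprecipitate every time, with only a modest fraction discarded.

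Vacuum drying would leave that salt behind, partly hydrated. In the TGA it would lose water, which could pass for polymer loss, and then remain as a nonvolatile residue. The plateau would be just as flat.

That makes 430 mg a ceiling. If salt accounts for even 3% of the residue, the batch falls short, and with this workup it could account for much more. Without the volumes and the borohydride excess, I cannot estimate the share closely.

I would budget on roughly 300 mg of silver, as a planning guess, and plan a second batch before starting. My one check would be to digest a weighed portion of the pooled, well-mixed powder in nitric acid and measure silver by ICP-OES, then dose all 42 runs from that value. Borate carryover is an expectation until the powder is analysed, and my figure could be well off, but I am fairly confident that one batch will not cover the series.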